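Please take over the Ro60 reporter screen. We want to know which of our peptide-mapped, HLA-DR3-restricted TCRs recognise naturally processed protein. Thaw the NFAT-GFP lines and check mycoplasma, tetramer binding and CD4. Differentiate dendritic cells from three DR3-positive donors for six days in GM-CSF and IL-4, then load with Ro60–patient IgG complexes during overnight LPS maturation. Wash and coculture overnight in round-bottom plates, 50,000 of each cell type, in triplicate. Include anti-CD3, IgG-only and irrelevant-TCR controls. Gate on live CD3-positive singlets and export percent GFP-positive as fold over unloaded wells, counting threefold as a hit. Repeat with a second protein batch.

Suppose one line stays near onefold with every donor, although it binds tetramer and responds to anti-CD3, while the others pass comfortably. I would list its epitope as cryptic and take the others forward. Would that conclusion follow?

Let's write out the ratio: GFP-positive cells with loaded dendritic cells, divided by GFP-positive cells with unloaded ones. We get onefold when both values are low, but also when both are high, and those outcomes mean very different things.

Some explanations fall away quickly. The other lines pass comfortably, so a general failure of uptake, maturation or DR3 presentation is unlikely. Three donors and a second protein batch make a peculiar donor or preparation unlikely too. Tetramer binding shows that the receptor is expressed, and anti-CD3 shows that the reporter works, although neither establishes sensitivity to small amounts of presented peptide.

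Now let's look at the denominator. Ro60 is a ubiquitous self protein, so our human dendritic cells already contain it, and dying cells supply more during six days of culture. Autophagy or uptake of that debris can deliver it to DR3. Unloaded therefore does not mean free of antigen. A sensitive receptor recognising an efficiently presented epitope could already be near its maximum, leaving added protein nothing to increase. We would then label a naturally processed epitope cryptic and discard perhaps our best receptor. The other lines could still pass because they need more antigen. IgG-only wells contain the same endogenous Ro60, and normalising the irrelevant receptor to its own baseline hides the contrast.

I am confident that the cryptic label does not follow from this ratio, though I cannot tell whether endogenous presentation is the actual cause. We should advance the passing lines and hold this one for two checks. First, we compare its raw GFP percentages in unloaded and loaded cocultures, with and without HLA-DR blockade, against the reporter alone. A high, blockable baseline would suggest endogenous presentation and justify keeping it. Second, we titrate its mapped peptide on the same dendritic cells. Only a low baseline with a sensitive peptide response and no protein response would support calling the epitope probably cryptic under these loading conditions.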